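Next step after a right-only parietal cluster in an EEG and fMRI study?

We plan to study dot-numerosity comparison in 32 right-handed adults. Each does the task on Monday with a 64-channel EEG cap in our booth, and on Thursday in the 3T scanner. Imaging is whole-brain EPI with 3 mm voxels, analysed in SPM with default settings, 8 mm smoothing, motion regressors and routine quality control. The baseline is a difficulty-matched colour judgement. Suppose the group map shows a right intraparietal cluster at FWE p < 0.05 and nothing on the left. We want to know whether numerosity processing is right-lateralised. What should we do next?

A cluster on one side and a blank on the other can arise from nearly identical effects. If the right sulcus just clears the FWE threshold and the left just misses it, the map looks lateralised although the hemispheres have never been compared. The question is whether a direct comparison would be trustworthy with your design, or whether something else could manufacture an asymmetry.

EEG equipment can disturb the MR signal locally, but your cap is worn on Monday in a booth, so it cannot affect Thursday's images. The earlier session gives some practice, but everyone gets it, and it provides no particular reason to expect a spurious right-sided effect. Smoothing at 8 mm can mix the hemispheres near the midline, whereas the two intraparietal sulci lie several centimetres apart.

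The baseline deserves a thought, because right parietal cortex responds to attentional effort. A harder number task could mimic the result, but you have matched difficulty, and button presses should largely subtract out when both judgements are answered the same way. Anatomy is a little more relevant, since the sulci are not perfect mirror images and a voxel-by-voxel flip in standard MNI space can compare different tissue. Averaging within a reasonably sized region on each side makes that small mismatch much less important.

So I would use the scans from this study and test the hemisphere difference directly. Take homologous left and right intraparietal regions from an anatomical atlas, rather than from your cluster, since choosing the winning voxels would favour the right. Extract each participant's mean numerosity-minus-colour estimate from both, run a paired t-test across the 32 people, and report the difference with its confidence interval alongside each side's effect. A reliable right advantage supports lateralisation for this contrast, even if the left also responds. An interval spanning zero leaves it unestablished. I am confident this is the right next step, and it needs no further data collection.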